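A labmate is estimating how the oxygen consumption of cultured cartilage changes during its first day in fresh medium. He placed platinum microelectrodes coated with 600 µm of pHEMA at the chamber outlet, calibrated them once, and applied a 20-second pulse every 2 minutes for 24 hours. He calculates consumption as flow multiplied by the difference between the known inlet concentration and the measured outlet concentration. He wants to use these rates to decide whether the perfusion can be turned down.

Cut the number of pulses and repeat the measurement before changing the flow. His 720 pulses could inflate the current by around two-thirds, whereas hourly readings would add only a few percent. This can happen even with time for oxygen to return between readings. An inflated outlet value understates consumption, which could persuade him to undersupply the tissue.

Subtraction can magnify the error. If outlet oxygen is 60% of inlet oxygen, a 4% sensor gain lowers calculated consumption by 6%. If that is his limit, the minimum interval is drift per pulse × duration / allowed sensor drift, or 0.1 × 1,440 / 4 = 36 minutes. Hourly sampling leaves some margin.

Because 0.1% per pulse is a rough estimate, he should verify it over a day in protein-free buffer at unchanging oxygen and temperature, with at least three sensors per schedule. He should also test the medium for fouling with sparse pulses and a buffer control, since protein pushes readings downward. One shared correction is unlikely to rescue the existing record, because frequently pulsed sensors diverge.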